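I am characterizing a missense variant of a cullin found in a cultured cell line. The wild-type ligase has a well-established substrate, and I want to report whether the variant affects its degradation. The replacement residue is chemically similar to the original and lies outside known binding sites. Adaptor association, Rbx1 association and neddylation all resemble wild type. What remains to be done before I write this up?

Find out whether the ligase still captures substrate. Your three assays can all look normal while degradation fails, apparently because the scaffold influences adaptor–substrate binding. How often this happens is unknown.

Express empty vector, wild type or variant, matching cullin and adaptor levels, and compare substrate abundance. Then equalize substrate inputs by brief proteasome inhibition, pull down the adaptor and measure substrate per recovered adaptor. Finally, knock down cullin and adaptor separately in your line and several wild-type lines. If effective knockdown raises substrate everywhere except yours, its pathway is probably already inactive.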